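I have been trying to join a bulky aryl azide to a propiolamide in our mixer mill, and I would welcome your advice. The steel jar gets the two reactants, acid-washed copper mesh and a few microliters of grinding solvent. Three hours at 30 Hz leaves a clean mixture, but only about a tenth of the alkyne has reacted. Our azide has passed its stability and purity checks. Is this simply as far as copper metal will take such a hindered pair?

It may well go much further. Repeat the reaction with sodium ascorbate, equimolar with the alkyne, and give it 6–8 h. People leave the reductant out because their copper is already metal, yet it can raise early yields about threefold, and longer milling can then bring a poor reaction to a useful yield. Your run tested neither possibility. Few substrates have been examined, so keep an ascorbate-free jar as a control and quantify both by internal-standard NMR at 3, 6 and 8 h. Judge the mesh once conversion stops increasing.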